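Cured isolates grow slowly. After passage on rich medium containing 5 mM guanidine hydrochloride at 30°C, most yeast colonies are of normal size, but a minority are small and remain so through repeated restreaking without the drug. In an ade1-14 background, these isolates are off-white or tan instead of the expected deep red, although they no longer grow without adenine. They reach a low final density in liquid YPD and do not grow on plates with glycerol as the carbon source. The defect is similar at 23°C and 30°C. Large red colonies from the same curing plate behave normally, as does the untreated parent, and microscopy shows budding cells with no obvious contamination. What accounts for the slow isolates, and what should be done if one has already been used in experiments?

The slow isolates are almost certainly petites, with damaged or missing mitochondrial DNA, a known side effect of growth on guanidine. Loss of respiration explains the failure on glycerol and the low final density, since the cells cannot use the ethanol they produce. Petites also develop less red pigment, so tan colonies that require adenine are consistent with successful curing.

The defect is permanent, so replace them with large red isolates that grow on glycerol, and freeze at least three. For confirmation, cross to a known rho0 tester: diploids that fail on glycerol indicate a mitochondrial DNA defect, whereas growth indicates a recessive nuclear mutation.

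If one has already been used:

- Treat comparisons with the parent as confounded, because petites differ in growth, stress tolerance and drug resistance.
- Streak the relevant frozen stocks on glycerol to identify affected experiments, and tell anyone using the strain or data.
- Repeat key experiments with independent, respiring cured isolates. Including the petite will show which effects came from respiratory loss.
- If the strain is irreplaceable, backcross it to a cured, respiring partner and recover the genotype by sporulation.

For future curing, try 3 mM guanidine for only as many passages as needed, and check glycerol growth routinely. Transient Hsp104 overexpression is an alternative for [PSI+], although it generally leaves [PIN+] intact.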